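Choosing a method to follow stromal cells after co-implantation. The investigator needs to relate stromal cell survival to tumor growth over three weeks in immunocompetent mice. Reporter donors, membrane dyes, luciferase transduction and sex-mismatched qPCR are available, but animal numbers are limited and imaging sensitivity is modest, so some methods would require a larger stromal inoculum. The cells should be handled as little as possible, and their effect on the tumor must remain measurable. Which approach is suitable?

Sex-mismatched qPCR is the best fit, using male stroma in female recipients of the same strain. It needs no labeling or culture and is sensitive enough to keep the inoculum at the dose that already affects the tumor. Raising that dose to suit the imager could erase the effect being studied, since fresh marrow stroma can suppress tumors at one cell per ten tumor cells yet do little at equal numbers or above. This varies between labs and may not hold in your model, so check any larger inoculum against the working dose first.

First confirm that the tumor line lacks the Y target, such as Sry or Zfy. Follow growth with calipers in every animal, and collect three or four grafts at about day 3 and again at day 10, keeping the main cohort and its tumor-only controls to day 21. A few grafts taken just after injection provide the baseline. Homogenize each whole graft, because stroma is patchy, and use standards made by spiking known numbers of male cells into tumor tissue. Report stromal cells per graft, since a percentage falls with tumor growth even when every stromal cell survives.

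The main cost is that each mouse gives one survival measurement, so early persistence can be related to later growth only between groups. DNA from recently dead cells can also inflate the earliest values. In addition, females can reject male cells through H-Y antigens within this period, particularly on a C57BL/6 background, so check in a small group that male and female stroma affect growth similarly.

Luciferase reporter donors are the better choice if early survival must be linked to later growth in the same mouse. They avoid transduction and save animals, but only if the usual dose is visible. Test that in two or three shaved mice, imaging about 10 to 15 minutes after 150 mg/kg luciferin. The tumor must lack the same luciferase, and reporter-tolerant hosts are preferable because reporters can also provoke rejection.

Fluorescent reporter donors are useful for locating intact cells in endpoint sections. I would skip transduction, which requires culture, and membrane dyes, which transfer to host macrophages and can outlast the cells they labeled.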